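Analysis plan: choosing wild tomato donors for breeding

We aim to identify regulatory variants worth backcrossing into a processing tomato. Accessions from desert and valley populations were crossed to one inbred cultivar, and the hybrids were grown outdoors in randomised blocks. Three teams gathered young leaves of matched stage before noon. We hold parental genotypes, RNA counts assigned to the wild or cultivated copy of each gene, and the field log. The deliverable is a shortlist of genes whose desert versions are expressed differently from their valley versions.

The field log will decide whether a shortlist can be issued. We will chart population against sampling sequence for every team. If the populations were gathered in succession, their differences will be recorded as confounded, and backcrossing decisions will await new samples taken alternately from each. Statistical correction would rest on extrapolation.

This condition is needed because wild and cultivated alleles need not track changing conditions in parallel, even inside one nucleus. An hour or two outdoors can be enough to put hundreds of false candidates on a list. The size of the effect in this material is unknown, so we will measure it.

Given overlapping sequences, the response will be log2(wild count/cultivated count), weighted by precision. Predictors will be population, block, team and a separate cubic curve of order for each team, reduced to a line where samples are few.

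We will state how many genes depend on order and how many on population. Candidates will be ranked on adjusted population effects, with unadjusted values shown for comparison. Ratios centred on zero will count only as a check on read counting.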